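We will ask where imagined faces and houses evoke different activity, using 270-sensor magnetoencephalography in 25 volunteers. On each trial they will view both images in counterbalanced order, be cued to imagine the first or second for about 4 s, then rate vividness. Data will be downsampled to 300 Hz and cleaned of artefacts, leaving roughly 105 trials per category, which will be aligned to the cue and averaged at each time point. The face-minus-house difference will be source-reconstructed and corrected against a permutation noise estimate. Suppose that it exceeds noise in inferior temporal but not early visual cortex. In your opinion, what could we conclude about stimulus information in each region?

Trial averaging was developed for sensory responses, which follow a stimulus with nearly the same latency and polarity every time. Imagery lacks that timing, because reading the cue, retrieving the picture and forming an image probably vary by hundreds of milliseconds between trials. As a rough illustration, a 50 ms response scattered over 500 ms keeps only a tenth of its amplitude in the average, while oscillations of varying phase cancel almost completely. Averaging 105 trials cuts noise about tenfold but cannot restore that signal. Slow, sustained differences survive, so the method could favour a sustained temporal category signal over brief early visual reactivations.

A source contrast also relies on the categories producing different net currents. Faces and houses engage distinct, centimetre-scale patches of ventral temporal cortex. In early visual cortex, they differ more in fine retinotopic and orientation patterns, whose fields partly cancel, especially across the calcarine banks. Both losses could readily push real information below the noise threshold, and the permutation correction does nothing to recover it.

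The result would support a cue-locked, category-dependent difference in or near inferior temporal cortex, within the limits of source localization. It would not show that early visual cortex lacks stimulus information, or even that it holds less. That question needs single-trial analysis within each participant, with classifiers trained on the viewing periods and tested across imagery, allowing latency to vary by trial and applying the same search to permuted labels. Any claim of a regional difference then requires a direct comparison between regions.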